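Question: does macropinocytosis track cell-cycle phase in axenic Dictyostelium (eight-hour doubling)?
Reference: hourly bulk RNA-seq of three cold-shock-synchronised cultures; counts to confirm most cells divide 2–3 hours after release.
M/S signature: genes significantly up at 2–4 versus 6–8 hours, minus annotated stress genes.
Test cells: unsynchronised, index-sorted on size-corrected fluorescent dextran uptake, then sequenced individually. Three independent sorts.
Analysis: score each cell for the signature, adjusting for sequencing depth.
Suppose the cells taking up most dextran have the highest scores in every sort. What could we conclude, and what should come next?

Three concordant sorts would make chance an unattractive explanation, and the depth adjustment addresses the worry that richer libraries simply score higher. Size correction likewise argues against big cells merely holding more dextran. But what else could make an avidly feeding cell resemble the 2–4 hour samples?

Those cultures are dividing, but they are also recovering from the cold, restarting translation, metabolism and feeding. By 6–8 hours, both division and recovery have subsided. The contrast therefore risks collecting growth and endocytic genes alongside M/S genes. Removing annotated stress genes would leave most of these in place, and the counts confirm that division happened without showing which transcripts depend on it.

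An unsynchronised cell that feeds heavily could express that same growth programme at any phase. It would score highly in every sort, giving exactly the supposed result with no cell-cycle link. This alternative deserves particular weight because cells tend to reduce macropinocytosis while dividing.

Would a flat result have been clearer? Not much, since reduced uptake in mitosis could cancel a positive association with growth genes. More sorts would inherit the same ambiguity.

What would separate the readings? Extending the reference through a second division could help, but fading synchrony would make a missing peak hard to interpret. DNA content is also a poor guide, since these cells have little or no G1. A live S-phase marker such as fluorescent PCNA avoids both difficulties and needs no chilling.

We could conclude only that uptake covaries with genes expressed early after cold release. Next I would film unsynchronised PCNA reporter cells, give a short dextran pulse, and relate size-corrected uptake to replication foci and time since division. If uptake peaks in or around S phase, the cell-cycle reading stands. If it peaks elsewhere, uptake tracks phase but the signature misassigned it. If it is flat across well-sampled phases, I would treat the score as a probable measure of growth state and drop the phase claim.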